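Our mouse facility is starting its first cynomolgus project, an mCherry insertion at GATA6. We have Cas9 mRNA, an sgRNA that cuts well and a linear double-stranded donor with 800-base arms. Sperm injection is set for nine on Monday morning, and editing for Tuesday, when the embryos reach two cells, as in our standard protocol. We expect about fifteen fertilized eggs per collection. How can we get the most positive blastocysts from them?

Your Tuesday slot carries mouse timing into a species where it is likely to cost you embryos. Cynomolgus knock-in works best in zygotes and much less well at two cells. Postponing to four cells, closer to genome activation, lowers it further.

1. Start checking at about three on Monday afternoon, and inject each egg with 1–3 pl once it shows two pronuclei.
2. Use 100 ng/µl Cas9 mRNA, 50 ng/µl sgRNA and 100 ng/µl donor.
3. Include 100 ng/µl CasRx mRNA and three or four POLQ guides at 50 ng/µl apiece. Transient POLQ loss restrains a repair pathway that competes with insertion, and may give about half again as many positives.
4. For three or more collections, give half the eggs control guides instead, and compare within each collection.
5. Measure POLQ by quantitative RT-PCR, sequence both insert junctions, and divide positive blastocysts by all embryos injected so that toxicity shows.

The timing advice rests on little evidence, so its benefit at GATA6 is uncertain. The knockdown's genomic safety is also poorly characterized.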